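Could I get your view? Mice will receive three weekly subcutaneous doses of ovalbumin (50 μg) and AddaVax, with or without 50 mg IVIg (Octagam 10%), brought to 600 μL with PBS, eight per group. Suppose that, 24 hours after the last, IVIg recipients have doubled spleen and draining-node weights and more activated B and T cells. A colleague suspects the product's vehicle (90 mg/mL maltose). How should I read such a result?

Octagam 10% contains 100 mg/mL IgG, so each dose brings 500 μL of product and 45 mg of maltose. At roughly 250 mM, that sugar solution is close to isotonic. Maltose is neither an antigen nor an adjuvant, and once absorbed it is broken down to glucose or excreted within hours. To double spleen weight it would have to drive sustained, systemic cell accumulation, which three brief weekly exposures won't plausibly do. Both groups also receive the same volume and adjuvant, so I would set the vehicle aside.

Read the result as real immune stimulation by the immunoglobulin. Each injection contains a thousand times more human IgG than ovalbumin by mass, and this foreign protein persists for days and is given repeatedly with adjuvant. Enlarged lymphoid organs and activated B and T cells fit that well, with a mouse response against human IgG probably contributing much of it. Whether the ovalbumin-specific response rose or fell is a separate question that these totals don't answer.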